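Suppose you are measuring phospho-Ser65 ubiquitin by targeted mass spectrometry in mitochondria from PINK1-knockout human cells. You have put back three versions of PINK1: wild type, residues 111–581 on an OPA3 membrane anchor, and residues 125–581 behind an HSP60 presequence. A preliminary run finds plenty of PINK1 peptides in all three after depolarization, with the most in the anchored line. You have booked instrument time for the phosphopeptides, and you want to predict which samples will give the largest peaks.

These peaks arise from two separate events. Ordinary PINK1 peptides appear because protein has collected in your mitochondrial fraction. The ubiquitin phosphopeptide appears when that protein has also switched on. So ranking samples by abundance can mislead you on any instrument. Anchored PINK1 can pile up without detectably phosphorylating ubiquitin or Parkin, even after depolarization, probably because it skips the TOM import complex. You may have read that such fusions recruit Parkin, but high expression or feedback could amplify very little activity.

Start, then, with the route. Predict activation for depolarized wild type, and little or none for the anchor. HSP60, OTC and F1-ATPase beta presequences support activation, although import alone is insufficient, as with PINK1's own residues 1–34 joined to 111–581.

Next, inspect the boundaries. Residues 111–135 form a predicted helix that packs against the C-terminal extension. Your HSP60 construct starts at 125, so expect it to fail too. Rebuild it from Ile111, which also gives you a matched control for the anchor.

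Now express everything at controlled levels, adding kinase-inactive D384A. Compare vehicle with 10 µM CCCP, starting at three hours. Blot a portion for OPA1 cleavage to confirm depolarization and basal PINK1 cleavage to confirm import.

Finally, quantify PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin separately. Divide each by a mitochondrial reference protein, then by depolarized wild type. Abundant, uncleaved protein without phospho-ubiquitin fits anchoring. Normal accumulation and phospho-Ser228 without phospho-ubiquitin suggest poor substrate recognition. Low accumulation with neither phosphorylation suggests a catalytic or helix interface defect. On blue native gels, interface mutants lose more of the roughly 700 kDa PINK1–TOM complex than D384A does.

The anchoring evidence comes from immunoblots of one anchor in one cell background, and results elsewhere are mixed, so test it yourselves. Your instrument may detect weak activity. If it does, titrate expression and compare phosphorylation with Parkin recruitment.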